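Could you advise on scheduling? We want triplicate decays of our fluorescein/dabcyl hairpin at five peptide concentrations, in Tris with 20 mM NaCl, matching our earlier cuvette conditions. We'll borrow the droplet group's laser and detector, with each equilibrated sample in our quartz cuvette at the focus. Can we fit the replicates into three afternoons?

Taking an established buffer to a different setup raises the question of whether the sample will meet a new surface. Tiny compartments expose much more of a solution to their boundaries, which can change its signal. In perfluorodecalin/perfluorooctanol droplets, low salt distorts this hairpin's decay, probably through the interface, and that is why droplet work should start at 150 mM NaCl.

You are borrowing only the optics, however. Your DNA stays in its usual cuvette and never touches oil, so that distortion cannot arise.

Keep the 20 mM NaCl and book the three afternoons. Prepare one independent series each day, prediluting peptide and DNA before combining them. Record the instrument response and a peptide-free sample each session, and measure the five concentrations in a different order each time.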